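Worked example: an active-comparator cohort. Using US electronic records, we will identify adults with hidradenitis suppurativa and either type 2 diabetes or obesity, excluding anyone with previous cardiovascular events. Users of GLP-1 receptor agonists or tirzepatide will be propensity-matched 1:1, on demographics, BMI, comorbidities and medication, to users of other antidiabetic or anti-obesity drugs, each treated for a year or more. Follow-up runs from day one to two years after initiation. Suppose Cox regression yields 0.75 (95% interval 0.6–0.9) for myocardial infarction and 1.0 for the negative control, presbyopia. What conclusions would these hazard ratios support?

The results support an association between GLP-1 agonist or tirzepatide use and a roughly 25% lower hazard of myocardial infarction over two years, compared with other metabolic drugs, among patients treated for at least a year. The interval is compatible with reductions of about 10% to 40%.

Counting from day one while requiring a year of treatment might suggest immortal time bias. However, both groups must survive that year and both clocks start at initiation, so neither receives extra guaranteed time. The requirement mainly limits the conclusion to sustained users.

Matching and the active comparator make the groups more alike in measured risk and in their need for treatment. The presbyopia ratio of 1.0 argues against a general difference in healthcare contact or diagnostic recording, though it cannot test every cardiovascular confounder.

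The finding is therefore consistent with a cardioprotective effect in these patients, without proving causation as a randomised trial could. For scale, if comparator risk were 2% over two years, it would mean roughly five fewer infarctions per 1,000 patients treated.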